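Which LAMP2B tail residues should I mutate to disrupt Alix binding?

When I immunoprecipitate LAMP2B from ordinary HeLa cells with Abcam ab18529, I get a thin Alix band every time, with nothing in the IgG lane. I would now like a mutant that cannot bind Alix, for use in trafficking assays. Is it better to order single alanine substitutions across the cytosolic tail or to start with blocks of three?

Hold off on either order until you know that this Alix arrives on LAMP2B. Despite its label, ab18529 can pull down plenty of LAMP2A, and LAMP2A associates with Alix and CD63. That would give a thin, repeatable band with clean IgG, and you could spend months scanning the wrong tail.

First, probe your eluate with the LAMP2A antibody ab18528. A pan-LAMP2 blot will not help, since the isoforms run together. If you find LAMP2A, your pulldown is mixed.

In that case, knock out LAMP2A alone by targeting exon 9A, verify that the lysate still contains LAMP2B and Alix, and precipitate again. If Alix still comes down, and is lost from pulldowns of LAMP2B-null cells, go ahead with the scan. Capture the mutants through a luminal tag at near-endogenous expression, because tail substitutions may destroy the antibody's epitope. If Alix vanishes along with LAMP2A, its recovery depends on LAMP2A, and your band gives you no reason to mutate LAMP2B.

The evidence for this cross-reaction is qualitative and limited to one human cell line, so let your own lot's behavior decide.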